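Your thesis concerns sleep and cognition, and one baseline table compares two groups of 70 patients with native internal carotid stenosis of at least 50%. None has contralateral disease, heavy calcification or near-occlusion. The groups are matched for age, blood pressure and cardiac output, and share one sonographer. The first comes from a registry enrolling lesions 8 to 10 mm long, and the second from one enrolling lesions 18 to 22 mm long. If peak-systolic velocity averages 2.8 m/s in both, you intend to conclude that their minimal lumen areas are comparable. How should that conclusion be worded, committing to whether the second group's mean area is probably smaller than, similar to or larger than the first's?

Area is flow divided by cross-sectional mean velocity, so I am assuming both equal carotid flow and an equal relation between the Doppler peak and that mean. One sonographer and no heavy calcification make a systematic measurement difference unlikely. Excluding near-occlusion keeps me away from the range where velocity falls as the lumen closes, and excluding contralateral disease removes a major source of compensatory flow.

Length is the remaining difference. My first instinct is that a longer lesion adds friction, diverts flow to collaterals and must therefore be tighter to reach 2.8 m/s. Matching cardiac output would not prevent that. But with a lumen near 2 mm, the systolic Reynolds number is around 1,500, and a parabolic profile would need well over 100 mm to develop. Both lesions therefore carry a nearly frictionless core, whose peak speed implies a pressure fall of about 30 mmHg in either group. With similar blood pressure and downstream circulation, their flows should be close.

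That leaves the velocity profile, which I had taken for granted. The slow layer along the wall thickens roughly with the square root of distance, squeezing the core and accelerating it. A simple estimate gives a displacement thickness of about 0.18 mm after 9 mm and 0.26 mm after 20 mm. Doppler records the fastest core blood, so the longer lesion reaches the same reading through a wider anatomical opening, though laboratories report mixed results on this length effect.

Taken literally, that adds about 15% to the area. Real plaques taper, and acceleration thins the wall layer, so I expect less. Irregular shapes and collateral differences could obscure the effect, but I have no stated reason to expect them to reverse it.

I will write: "Peak-systolic velocities were similar, but the longer-lesion group probably has a modestly larger mean minimal lumen area, by roughly 5 to 10%. This is inferred from flow physics rather than measured." I am only moderately confident of the direction, and less sure of the size.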